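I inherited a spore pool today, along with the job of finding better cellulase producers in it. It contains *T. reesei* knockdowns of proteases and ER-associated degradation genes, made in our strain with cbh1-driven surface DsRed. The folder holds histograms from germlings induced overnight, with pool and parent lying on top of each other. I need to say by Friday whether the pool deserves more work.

I can't reject it yet. Degradation probably costs little until secretion becomes heavy, and these germlings had barely started. I'll induce pregrown pool and parent on 2% cellulose for about 72 hours. Mycelium would clog the sorter, so I'll make protoplasts, filter them and hold them in 1 M sorbitol. Stripping the wall sounds fatal for a surface reporter, but enough fluorescence remains to sort on. I'll collect the tail beyond the parent, or harvest later if there is none. Brightness doesn't prove secretion, so flask assays will decide.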